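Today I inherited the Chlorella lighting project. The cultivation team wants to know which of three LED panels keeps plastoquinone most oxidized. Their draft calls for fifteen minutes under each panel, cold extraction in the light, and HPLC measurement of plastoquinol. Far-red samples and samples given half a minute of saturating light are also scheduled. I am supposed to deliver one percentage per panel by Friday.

I cannot assume that half a minute defines the maximum for a fifteen-minute exposure. In Chlamydomonas, brief saturation leaves about half of all plastoquinone reduced, yet minutes of moderate light can reach about two-thirds, even when DBMIB confirms the reference. Exchange with stores is the likely, unproven explanation. Chlorella may behave differently, so I need to check.

I will establish both references in our own cultures, testing far-red with DCMU and saturating light with DBMIB. Then I will split each extract, reduce one part with 5 mM NaBH₄, and take untreated over treated plastoquinol signal as F.

The team's percentage will be 100 × F, the share of total plastoquinone reduced, accompanied by both references and each panel's spectrum, intensity and exposure time.

I will list 100 × (F − F_ox)/(F_red − F_ox) second, as an index between the oxidized and reduced references, with propagated errors. Clipping it at 100% could create a false tie between panels. If anything overshoots, I will follow F and total plastoquinone per cell through the fifteen minutes to look for recruitment or synthesis.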